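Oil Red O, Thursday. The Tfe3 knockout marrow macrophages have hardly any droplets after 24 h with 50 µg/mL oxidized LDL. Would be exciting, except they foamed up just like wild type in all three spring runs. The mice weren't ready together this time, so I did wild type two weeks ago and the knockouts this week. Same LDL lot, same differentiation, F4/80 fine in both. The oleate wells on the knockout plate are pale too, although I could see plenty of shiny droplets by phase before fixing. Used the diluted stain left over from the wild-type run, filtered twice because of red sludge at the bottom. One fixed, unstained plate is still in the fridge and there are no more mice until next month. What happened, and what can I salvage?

Most likely my stain was spent. Diluted Oil Red O only keeps for hours, and I filtered out the precipitated dye. The oleate wells had droplets yet stained pale, so this isn't evidence of a phenotype.

1. I'll mix fresh stock 3:2 with water, stand it for 10 minutes and filter once.
2. I'll restain Thursday's plate first, if I still have it, with a 60% isopropanol rinse, 15 minutes of stain and water washes. Red oleate wells would confirm it.
3. Once the stain works, I'll do the spare plate, keeping it under PBS meanwhile. If staining stays weak, I'll use BODIPY 493/503 on the spare instead.

That salvages whether the knockouts foam. For numbers, I'll run both genotypes together next month and freeze spare marrow.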